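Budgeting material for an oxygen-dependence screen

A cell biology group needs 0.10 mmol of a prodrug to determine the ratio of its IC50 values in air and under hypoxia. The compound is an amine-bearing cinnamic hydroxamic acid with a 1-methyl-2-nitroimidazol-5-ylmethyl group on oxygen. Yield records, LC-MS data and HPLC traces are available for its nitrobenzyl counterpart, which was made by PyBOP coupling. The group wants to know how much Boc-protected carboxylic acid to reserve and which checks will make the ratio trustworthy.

Do not budget from the nitrobenzyl records. The same coupling would need O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine, whose instability makes that route a poor choice. Neither its rate nor its mechanism of decay is established, so scheduling same-day use is no guarantee. Base the estimate on alkylating the protected hydroxamic acid.

1. Reserve at least 0.50 mmol of acid, plus some for a pilot. The overall yield is roughly 20–30%, and 0.10 divided by 0.20 is 0.50. The yield estimates have a narrow basis, so revise them after piloting your scaffold.
2. With all amine and indole nitrogens Boc-protected, activate the acid for one hour at room temperature using 1.5 equivalents of carbonyldiimidazole in dry THF. Follow with 2 equivalents of hydroxylamine hydrochloride for 18 hours. Budget for 50–65%.
3. Prepare the chloride from the nitroimidazolyl methanol under precautions for potent alkylators.
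4. Hold the hydroxamic acid with sodium hydride in dry DMF at −5 °C for 20 minutes. Introduce the chloride, allow warming to room temperature, and stir for 18 hours. Start with 1.0–1.1 equivalents of each reagent and budget for 70–85%. Because thermal runaway is possible, use small batches and no heating.
5. Inspect the LC-MS for the desired 139 Da increase. Cut back both reagents if a 278 Da increase appears. Since mass cannot locate the group, require an oxygen-bound methylene in the carbon spectrum and no ferric chloride color.
6. Deprotect in dichloromethane with trifluoroacetic acid and triisopropylsilane for about an hour at room temperature. Budget for 50–60% after reversed-phase HPLC.
7. Release the batch only after checking it against a parent drug standard by HPLC. Even traces of parent can lower the IC50 in air and make a good prodrug look unselective.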